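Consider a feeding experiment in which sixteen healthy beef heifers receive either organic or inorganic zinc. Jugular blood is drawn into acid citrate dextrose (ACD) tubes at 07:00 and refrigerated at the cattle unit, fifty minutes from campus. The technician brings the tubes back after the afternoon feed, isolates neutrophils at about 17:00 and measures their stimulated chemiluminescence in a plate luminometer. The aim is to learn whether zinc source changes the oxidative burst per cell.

This timetable must change so that isolation starts within three hours of the first bleed. Neutrophils enter apoptosis even in refrigerated blood, whether it contains ACD or EDTA. Expect about nine in ten to be viable through three hours, about a fifth to be dead or dying by six, and a third or more to be apoptotic by twelve. The burst also weakens, and a luminometer cannot distinguish a weak response from a well full of dying cells.

Calculate the bleeding window as three hours minus packing, travel, handover and a margin. Here, 180 − 10 − 50 − 10 − 20 leaves 90 minutes. Book a driver, alternate the diets in the bleeding order and record each tube's delay. Keep glucose in the medium fixed.

Beforehand, process paired tubes immediately and at the longest planned delay, and count the preparations in which at least 80% of neutrophils are negative for both annexin V and propidium iodide. Dye exclusion alone misses early apoptosis. This check matters because the three-hour working limit rests on few animals.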